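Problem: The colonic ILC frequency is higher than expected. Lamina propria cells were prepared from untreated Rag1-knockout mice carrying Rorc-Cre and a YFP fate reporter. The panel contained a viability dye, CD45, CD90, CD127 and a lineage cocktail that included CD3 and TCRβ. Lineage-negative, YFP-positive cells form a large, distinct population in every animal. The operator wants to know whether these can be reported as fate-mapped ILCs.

The usual approach is to count lineage-negative, reporter-positive cells as ILCs, and its weakness is that αβ T cells carry the reporter too. In mice that have T cells, those with little surface CD3 and receptor can fill half or more of the gate, and they need to be excluded with CD5, preferably in a separate channel.

These animals lack RAG1 and have received no cells, so they have no mature T cells to leak into the gate. The usual approach is sound here, and there is no need to add CD5 or repeat the staining.

Gate live, single, CD45-positive, lineage-negative, YFP-positive cells, setting the YFP boundary against a reporter-negative sample. Divide that count by the live CD45-positive count and report it without correction. A high percentage is expected, because the denominator contains no mature T or B cells. Use absolute numbers per colon for comparisons with other strains. Call the population fate-mapped ILCs, since identifying current ILC3s among them would require RORγt staining.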